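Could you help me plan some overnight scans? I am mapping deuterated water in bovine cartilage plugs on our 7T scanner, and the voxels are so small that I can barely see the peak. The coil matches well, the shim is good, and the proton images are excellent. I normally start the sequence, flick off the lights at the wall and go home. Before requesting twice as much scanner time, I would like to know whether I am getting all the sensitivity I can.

Before booking more hours, find out whether cutting the lighting at its circuit breaker lowers your noise. Your wall switch may leave the lamp electronics running all night, emitting near 46 MHz where proton imaging would never notice. Merely flicking the lights on and off cannot expose an emission that continues throughout.

Ask facilities to find and label the breaker, which could be in the technical room. Get permission to operate it, and make sure oxygen monitoring, ventilation, emergency lighting and the intercom are unaffected.

Then put in a phantom, shut the RF door and disable transmission. Holding gain and bandwidth steady, take several rounds of deuterium noise with lights on, wall switch off and breaker off. Look at spectra, standard deviations and any covariance between channels.

Divide the wall-off standard deviation by the breaker-off value and square it to get your time penalty. For example, 10% extra noise requires about 20% more averaging.

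I cannot promise an improvement, since experience is limited. Unless those states match, use the breaker every night, including for prescans and calibration.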